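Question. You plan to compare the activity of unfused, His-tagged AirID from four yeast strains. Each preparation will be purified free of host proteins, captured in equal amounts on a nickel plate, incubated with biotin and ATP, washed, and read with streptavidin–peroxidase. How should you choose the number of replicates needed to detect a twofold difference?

Model answer. Yeast's naturally biotinylated proteins would be the usual concern, but purification removes them.

Replication must wait, because this signal requires the catalyst to double as a recipient. Readouts with an added condition underestimate whatever fails it. Counting a mild vaccine virus by cell damage likewise misses infected cultures that still look healthy.

These wells may all read near background, making productive strains seem equally useless however often they are repeated.

On blots, active unfused AirID shows no detectable self-biotinylation, whereas BioID, TurboID and some AirID–bait fusions carry label. Yeast enzyme on plates probably behaves likewise, but this needs checking. Pilot each preparation with biotin, ATP and a differently sized AviTag protein, including no-enzyme controls. Blot it to see whether the substrate is labelled while AirID stays blank. Then calculate replicate numbers from the variation in unsaturated substrate signal between independent preparations.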